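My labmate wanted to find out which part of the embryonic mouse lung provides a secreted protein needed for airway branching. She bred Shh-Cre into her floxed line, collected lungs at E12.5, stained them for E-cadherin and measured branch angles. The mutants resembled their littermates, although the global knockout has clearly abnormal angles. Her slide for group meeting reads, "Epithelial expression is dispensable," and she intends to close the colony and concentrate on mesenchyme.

Measure how much of the floxed exon remains in sorted E12.5 epithelium before closing anything. Shh-Cre starts early, but its efficiency depends on the allele it is paired with. If a fraction p of alleles is deleted, null cells make up between max(0, 2p − 1) and p of the tissue. At 80% deletion, 20–40% of cells keep a working copy and may secrete enough for the rest.

Next, try an independent epithelial driver, with Cre-only controls. Even a later one, such as Sox9-Cre, can expose a defect that the early one misses. Score branches formed after it becomes active, at several stages, and report the fraction of embryos affected. Sox9 is also expressed in cartilage precursors, so exclude deletion outside the epithelium. Labs have had mixed results, and she should compare the drivers on her own allele.

For now, the slide should read: "No branching defect was detected in Shh-Cre;flox/flox lungs at E12.5. Deletion may be incomplete, so an epithelial requirement is not excluded."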